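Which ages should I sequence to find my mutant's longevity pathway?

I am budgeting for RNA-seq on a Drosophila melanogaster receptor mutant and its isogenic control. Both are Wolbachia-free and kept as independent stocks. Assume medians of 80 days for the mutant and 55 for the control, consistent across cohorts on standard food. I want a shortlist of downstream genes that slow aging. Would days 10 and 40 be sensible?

A lifespan gap between independent stocks can reflect their microbes as well as their genes. Your mutant is within the healthy range of about 70–90 days, while your control falls short. An unnoticed infection can produce that pattern reproducibly in isogenic flies, so your shortlist could describe sick controls at either age.

First run RT-qPCR for Nora virus on both stocks, using pools aged more than three weeks in assay conditions. Include a known positive and a host reference gene. Nora is the probable agent, though it might just travel with something harmful. Either way, embryo bleaching restores lifespan in positive stocks. With your control, it is the first thing I would try even after a negative result.

Give embryos of both genotypes 3 minutes in 3% bleach, wash twice for 1 minute in distilled water, and let the food recolonize them. Retest their descendants and aged cohort flies, and repeat the survival curves alongside unbleached flies.

Hold the sequencing order for now. Place it only if the gap persists after cleaning and a rescue or second allele supports it.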